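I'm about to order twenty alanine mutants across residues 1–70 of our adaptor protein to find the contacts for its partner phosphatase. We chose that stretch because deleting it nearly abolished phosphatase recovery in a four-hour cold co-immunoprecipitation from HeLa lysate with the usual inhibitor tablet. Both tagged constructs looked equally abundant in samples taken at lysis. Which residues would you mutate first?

Repeat the co-immunoprecipitation with fresh 20 µg/mL MG-132 plus your tablet in every lysate and binding buffer before ordering anything. Tablets inhibit proteasomes poorly, so your deletion may have degraded after you sampled it, making an irrelevant stretch look essential.

Evidence for this protection is slim, so include DMSO controls. Blot whole reactions, including beads, before and after incubation. Both baits and the phosphatase should retain nearly all their signal; otherwise, shorten binding or adjust inhibitors. Scan residues 1–70 only if the surviving deletion still recovers less phosphatase relative to its input.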